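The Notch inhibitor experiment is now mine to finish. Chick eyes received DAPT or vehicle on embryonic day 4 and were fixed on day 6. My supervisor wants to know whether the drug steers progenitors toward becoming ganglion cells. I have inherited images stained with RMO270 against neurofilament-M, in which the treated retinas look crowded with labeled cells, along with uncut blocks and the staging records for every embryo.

Blocking Notch pushes progenitors to differentiate, and that alone could explain the crowding. Young amacrine, horizontal, bipolar and photoreceptor cells all pass through a neurofilament-M-positive phase. These images therefore measure a mixture of new neurons and precursors. RA4 has the same weakness, and selecting spindle-shaped or vitreal cells would still admit migrating amacrine and horizontal precursors. A claim about ganglion cells means going back to the blocks.

The staging records come first. Day 6 covers Hamburger–Hamilton stages 27–31, so I must compare like with like. Then I need 10 µm sections, all about 300 µm from the optic nerve head, to hold the maturation gradient constant.

The number I want is Islet1-positive nuclei lacking Prox1, which removes horizontal cells. That calls for mouse anti-Islet1 (1:50 initially), rabbit anti-Prox1 (1:5,000) and DAPI, scored in thin optical sections from the ventricular surface to the vitreal one.

I have two reasons to add choline acetyltransferase (ChAT): these are day 6 eyes, and DAPT hastens differentiation. Cholinergic amacrine cells sit among ganglion cells and pass the Islet1/Prox1 test. Their share may be small, but it is unknown, so every ChAT-positive cell comes off my tally. Brn3a is my fallback cross-check, although it may miss some ganglion cells.

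For controls, both drug and vehicle eyes should show Islet1 separate from AP2α and mostly coincident with Hu C/D. A clean AP2α result says nothing about cholinergic cells, which lack it. Where both primaries are mouse, Islet1 goes first at roughly 1:5,000 with tyramide development, followed by ordinary staining for the second. A control slide must show that the conventional secondary misses the diluted primary.

I will present the totals as estimates, because marker overlap is not lineage tracing. Any follow-up at day 7 or later needs a newly validated marker, as Islet1 spreads to other classes then.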